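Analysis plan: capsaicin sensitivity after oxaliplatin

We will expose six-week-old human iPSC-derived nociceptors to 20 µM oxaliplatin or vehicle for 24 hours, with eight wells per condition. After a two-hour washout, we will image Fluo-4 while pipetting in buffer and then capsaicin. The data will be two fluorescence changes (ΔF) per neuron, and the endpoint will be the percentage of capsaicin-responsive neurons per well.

The conventional threshold, buffer mean + 3 SD, assumes that buffer produces only noise. This exposure produces real buffer responses in one cell line and pipetting setup, so we will anticipate them in ours. They raise the threshold, and any capsaicin responses below it are missed, which could resemble reduced sensitivity.

Before unblinding the treatment comparison, we will set one ceiling between vehicle-well buffer noise and clear capsaicin responses. Acquisition settings will remain fixed. A neuron will be positive when its capsaicin ΔF exceeds the lower of that ceiling and its well's conventional threshold.

The percentage with buffer ΔF above the ceiling will be a separate outcome. These neurons can inflate capsaicin counts, so we will repeat the comparison without them.

Capping is practicable, but its accuracy and the number of true responders it restores remain undetermined. We will therefore also score uncapped and at several ceilings. Wells whose traces and images show technical noise will retain their higher threshold. We will claim a treatment effect only if it persists across ceilings and after excluding buffer responders.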